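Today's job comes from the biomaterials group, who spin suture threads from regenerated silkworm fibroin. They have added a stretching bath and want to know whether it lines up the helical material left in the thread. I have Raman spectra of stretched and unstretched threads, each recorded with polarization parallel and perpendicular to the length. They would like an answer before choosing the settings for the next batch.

The standard move is to compare helical amide I intensities at 1658 cm⁻¹, but that can miss real alignment. Axial α-helices favor the parallel spectrum and axial 3₁-helices favor the perpendicular one. If stretching aligns both, I could see no difference.

So I'll also examine 1266, 1241 and 1416 cm⁻¹. For each thread, I'll fit both polarizations together across 1150–1750 cm⁻¹ with common peak positions, widths and shapes, without rescaling either spectrum. The heights give P = (I∥ − I⊥)/(I∥ + I⊥), and replicates and perturbed refits give my error bars.

A thread counts as consistent with random only when all four bands sit tightly around zero. Clear polarization at 1266 and 1416 beside an unpolarized 1658 points to aligned helices, probably a mixture. Stretching can also align β-sheets, which contribute at 1241, so that band settles nothing alone. I'll vary nearby widths to check that it isn't leaking into 1266.

I don't know that cancellation occurs in regenerated fibroin. Polarized infrared near 1265 cm⁻¹ would give me an independent check on alignment.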